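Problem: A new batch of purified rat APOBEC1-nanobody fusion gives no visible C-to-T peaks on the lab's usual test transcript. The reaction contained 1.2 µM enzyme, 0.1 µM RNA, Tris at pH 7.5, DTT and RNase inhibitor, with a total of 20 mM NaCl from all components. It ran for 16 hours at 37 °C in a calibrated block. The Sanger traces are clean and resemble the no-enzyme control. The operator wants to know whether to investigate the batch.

A blank trace means that editing stayed below roughly 5–10%, whether the enzyme was faulty or merely inhibited. Inhibition is the first suspect when this fusion meets around 75 mM NaCl or more, often carried in with the protein, or is incubated at 25 °C. This reaction had 20 mM in total and ran at 37 °C, so neither explanation applies. Go ahead with ordinary reagent checks.

1. Confirm that the read covers unpaired cytosines following A or U, and that the primers avoid editable sites.
2. Run a control without reverse transcriptase, because leftover template DNA supplies unedited sequence.
3. Check the protein's concentration, and look for degradation on a gel.
4. Repeat with a known active batch alongside, calculating T/(C+T) from sense-strand peaks. Good sites should reach about a quarter.

If only the new batch fails, purify it again. If both fail, replace the shared reagents. Working ranges differ among labs, so use the active batch to verify that these conditions suit your construct.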